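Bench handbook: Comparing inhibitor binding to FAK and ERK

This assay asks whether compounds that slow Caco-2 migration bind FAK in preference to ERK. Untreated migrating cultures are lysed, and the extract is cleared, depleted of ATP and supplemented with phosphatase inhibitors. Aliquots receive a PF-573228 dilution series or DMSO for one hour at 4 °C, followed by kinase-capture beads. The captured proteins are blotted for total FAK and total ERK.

1. **Divide each band by its DMSO counterpart and plot against concentration.** Reduced capture indicates competition for binding.

2. **Keep the single incubation time.** ERK overshoot requires active signaling. In intact Caco-2 cells, FAK inhibition can elevate phospho-ERK at both one and 24 hours while phospho-FAK and migration decrease. Here the drug enters an ATP-depleted extract, which cannot add phosphate, so the usual interpretation stands.

3. **Limit conclusions to binding.** Cellular ERK responses differ in direction between systems, so check early and late whenever you dose live cultures.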